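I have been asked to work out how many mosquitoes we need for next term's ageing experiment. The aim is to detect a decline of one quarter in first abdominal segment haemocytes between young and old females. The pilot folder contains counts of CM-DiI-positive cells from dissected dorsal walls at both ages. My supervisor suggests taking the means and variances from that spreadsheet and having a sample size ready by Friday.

The calculation will only be as good as those counts, and this segment borders the flight muscles. Fibres damaged during dissection acquire CM-DiI and hide cells close to them. The pilot means are probably low, and the variances may partly reflect how much muscle was torn. Adding mosquitoes would not remove that bias, and I have no conversion factor to apply.

I therefore need a new pilot on unopened animals. I will inject PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342, making a tiny wound clear of the segment. After 20 minutes at 27°C, I will chill the females and arrange them dorsal surface up, with wings parted and nothing pressing on the thorax. I will count through the cuticle right away, keeping the borders constant and confirming nuclei where I can.

Pigmentation and autofluorescence could change with age, so I must inspect visibility in both groups. If it is comparable, these new means and variances go into the power calculation, and the main experiment will use that same preparation.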